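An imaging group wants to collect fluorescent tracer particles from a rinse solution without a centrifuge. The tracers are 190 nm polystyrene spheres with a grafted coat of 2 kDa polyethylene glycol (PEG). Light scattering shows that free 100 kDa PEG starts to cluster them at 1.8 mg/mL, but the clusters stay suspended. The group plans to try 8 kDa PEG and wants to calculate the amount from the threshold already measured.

Clustering begins when excluded polymer creates enough attraction between spheres. For hard spheres of radius R, the contact attraction is about 2πRnδ² in kT units, with chain number density n and coil radius δ.

Since n is proportional to c/M, mass concentration over molecular weight, onset scales as M/δ². Taking δ proportional to M^0.58 gives a 1.5-fold rise. Overlap scaling, M/δ³, gives sevenfold.

Neither argument includes the coat, which short coils may penetrate and whose softness may mask their attraction. That explanation is untested, so the working multiplier has to be empirical:

Short-chain onset ≈ (40 to 50) × long-chain onset.

This gives 72–90 mg/mL, with no further molecular-weight conversion. It exceeds overlap, about 50 mg/mL, so the dilute derivation cannot apply there anyway.

Equal-volume mixing halves the stock, so prepare 300 mg/mL. The multiplier has little evidence behind it, so test 0, 40, 60, 80, 100, 125 and 150 mg/mL near 20 °C at the rinse's particle concentration. Expect rapid settling above onset, and confirm that dilution redisperses the sediment.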